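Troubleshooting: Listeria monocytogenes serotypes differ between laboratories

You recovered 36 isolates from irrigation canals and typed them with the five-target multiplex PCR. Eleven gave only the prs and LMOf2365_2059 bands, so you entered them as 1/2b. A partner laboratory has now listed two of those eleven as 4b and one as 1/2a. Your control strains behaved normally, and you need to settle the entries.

Most people first repeat the PCR, perhaps one target at a time. That can catch a failed reaction, but it cannot expose a strain whose markers have changed while its antigens have stayed the same.

**Likely cause:** Your two bands usually indicate 1/2b, 3b or 7. They also arise in 4b strains of sequence type (ST) 782, which lack LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water.

**Remedy:**

1. Mark all eleven entries as provisional, and ask which method your partner used.
2. Sequence the isolates and cluster them with references of known serotype by core-genome multilocus sequence typing. True 1/2b falls in lineage I and 1/2a in lineage II. ST782 is also lineage I, so identify the clone.
3. Alternatively, test live cultures with full O and H antiserum panels. O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b.
4. Where results conflict, prefer clustering or serology to the bands. Record the PCR profile separately from the final serotype and its supporting method.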